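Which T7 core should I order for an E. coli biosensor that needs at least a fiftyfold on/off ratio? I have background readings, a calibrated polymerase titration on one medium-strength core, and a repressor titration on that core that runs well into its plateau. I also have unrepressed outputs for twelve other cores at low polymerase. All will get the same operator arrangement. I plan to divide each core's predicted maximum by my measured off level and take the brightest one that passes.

That would flatter the strong cores, because each core has its own off level. Repressed T7 promoters keep a leak that more repressor won't remove, and tenfold more drive gives roughly tenfold more leak above background. Use

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

T and R are relative polymerase and repressor levels.

1. Fit maximum α, background β, exponent m and the reference K_A to your polymerase titration. Leave m free.
2. Get K_R and n from the repression transition, and δ = (floor − β)/x from its plateau. Confirm that repressor was still rising there.
3. Calculate each other core's K_A from its unrepressed output, keeping the remaining parameters shared.
4. Divide predicted G at your on-state repressor level by G at your off-state level.

Once activation saturates, extra drive mostly adds leak, so a middling core may win. Before committing, measure a very different core under saturating repressor, and check your assembled promoter without polymerase for host transcription.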